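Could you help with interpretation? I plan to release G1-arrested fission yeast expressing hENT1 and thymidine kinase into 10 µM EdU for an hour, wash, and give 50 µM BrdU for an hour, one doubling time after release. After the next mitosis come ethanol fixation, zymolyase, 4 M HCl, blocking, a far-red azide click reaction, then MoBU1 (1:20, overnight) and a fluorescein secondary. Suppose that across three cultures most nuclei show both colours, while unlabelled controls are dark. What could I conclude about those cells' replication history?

I first want to know whether the two colours really represent two analogues. Many anti-BrdU antibodies also recognize EdU, which would make cells from the first pulse alone look double-labelled, and an unlabelled control would not reveal that. MoBU1, however, is the clone used specifically because it discriminates BrdU from EdU. The click reaction needs an alkyne, which BrdU lacks, and fluorescein and a far-red dye are well separated. An EdU-only sample would confirm specificity at this antibody concentration, but I would not expect cross-reaction to explain clear staining in most nuclei.

Next I wonder whether both pulses could have caught the same round of replication, since EdU can activate a checkpoint and delay the cycle. For that to happen, the first S phase, normally a small fraction of the cycle, would have to last a whole doubling time in most cells. The more likely effect is a delayed mitosis, which would make some cells miss the BrdU window and lose the second colour. Repair synthesis might add a little BrdU, but I would expect it to be faint compared with genome replication. The cells also go on through mitosis, which argues against a persistent block in S phase.

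I also check that the inheritance works. After the second S phase, every chromatid can carry BrdU, while half retain an EdU-containing strand. With three chromosomes segregating randomly, roughly seven in eight nuclei would inherit some EdU after the following mitosis, and sister exchanges would raise that fraction. A double-labelled majority with a few BrdU-only nuclei therefore fits.

I would conclude that the double-labelled nuclei carry DNA made during both pulses, most reasonably in two successive S phases, the first after release and the second a cycle later. I would not infer that either S phase was labelled from start to finish, or that the cycle ran at its unperturbed speed.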